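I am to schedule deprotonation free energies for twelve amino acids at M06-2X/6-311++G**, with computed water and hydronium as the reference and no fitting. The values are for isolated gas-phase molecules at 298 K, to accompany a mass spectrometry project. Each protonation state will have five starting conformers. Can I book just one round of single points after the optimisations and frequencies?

These are uncalibrated differences between neutral molecules and diffuse ions, which makes me think about where the charge ends up. If a model surrounds each species with a boundary, unequal leakage across it can skew the difference. That probably underlies the high aqueous pKa values from IEF-PCM with UAKS cavities, and for those I would book D-PCM with escaped-charge compensation.

But that problem needs a cavity and a surrounding dielectric, and my molecules are in vacuum. There is no surface for density to cross and no solvent response to correct. I'll book the single round, covering the conformers of every state plus water and hydronium, and add the thermal corrections as usual.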